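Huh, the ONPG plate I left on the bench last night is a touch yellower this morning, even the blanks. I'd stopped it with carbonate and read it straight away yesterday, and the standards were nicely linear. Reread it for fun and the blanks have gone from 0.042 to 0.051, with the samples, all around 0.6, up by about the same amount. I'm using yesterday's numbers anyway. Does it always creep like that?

Yes, a little creep is normal. ONPG hydrolyses slowly on its own, including at the alkaline pH after carbonate, so even wells without enzyme yellow slightly overnight.

Your blanks and samples both rose by about 0.009, which fits that background reaction and disappears when you subtract the blank. If the enzyme were still working, the samples would have gained more than the blanks. Yesterday's numbers are the right ones to use.

If you ever need to read a stopped plate later, seal it and keep it dark in the fridge. Let it return to room temperature before reading to avoid condensation, and subtract the blanks from that same read.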